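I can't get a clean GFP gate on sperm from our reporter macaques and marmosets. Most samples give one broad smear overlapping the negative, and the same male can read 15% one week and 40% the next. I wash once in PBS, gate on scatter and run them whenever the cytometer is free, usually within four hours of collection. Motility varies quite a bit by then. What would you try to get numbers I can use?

I'd fix the timing and add a viability dye first. Dying sperm and debris shift the green background, and with overlapping populations a small shift could easily turn 15% into 40%.

- Book the cytometer and run at a fixed time, ideally within an hour. Let samples liquefy at 37°C, remove coagulum and use HEPES-buffered TALP with 0.3% BSA instead of PBS.
- Wash at about 300 to 400 g for 8 minutes, filter, and dilute to 1 to 2 million per mL. Use a 40/80% gradient if debris persists.
- Stain with Hoechst 33342 and a far-red dead-cell dye, then gate live, haploid singlets at a low flow rate.
- Plot GFP against a neighbouring channel, around 585 nm off the blue laser. Autofluorescence follows the diagonal, while GFP pulls away.
- Run a matched wild type of each species first, gate at 0.5% positive or less, and keep settings consistent with beads.

Splitting one ejaculate and reading it at 30 minutes, two hours and four hours will show how much is handling.

You may never get two peaks. Sperm shed most of their cytoplasm, and developing spermatids share GFP through bridges, so green doesn't reliably mean carrier. If the smear remains, report median fluorescence relative to wild type. For ranking males or estimating transmission rates, use droplet PCR on purified sperm lysed with DTT and proteinase K.

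In marmosets, a non-carrier with a transgenic littermate may show green sperm even with good gating, for reasons that are unclear. His twin's blood cells also make blood and fresh skin PCR-positive, so confirm breeders by PCR on sperm and on skin fibroblasts frozen, thawed and regrown for at least five days to deplete those cells.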